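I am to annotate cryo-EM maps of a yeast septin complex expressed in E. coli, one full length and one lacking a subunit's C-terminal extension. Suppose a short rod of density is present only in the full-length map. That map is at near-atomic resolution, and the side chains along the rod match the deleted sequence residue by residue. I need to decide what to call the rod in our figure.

Would disappearance alone justify a name? It would not, because cutting off a domain also takes away whatever is bound to it. That matters for the dots seen on certain yeast septin filaments on mica in high salt, which vanish with particular deletions but are probably bacterial lipid. For a featureless bump like that, I would assay both constructs for lipid and detergent first. Here, though, I can read the sequence in the side chains, which identifies the rod independently of the deletion. I will label it as the C-terminal extension.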